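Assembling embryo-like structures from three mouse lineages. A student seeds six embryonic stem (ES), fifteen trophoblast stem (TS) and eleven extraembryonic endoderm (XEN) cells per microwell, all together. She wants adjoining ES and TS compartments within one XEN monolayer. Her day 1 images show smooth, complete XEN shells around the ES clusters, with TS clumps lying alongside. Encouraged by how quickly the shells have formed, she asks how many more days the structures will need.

The ES clusters are already fully enclosed on day 1, which warns of excess XEN. XEN binds ES more strongly than TS does, so the intended arrangement depends on XEN being scarce during sorting. About five cells leave bare ES surface where TS can attach, and they later spread over both compartments. About ten can seal that surface first, with no change in adhesion. Waiting is unlikely to help, because sorting largely ends within 24 hours.

The student should reseed with ES and TS unchanged and compare three, five, seven and ten XEN cells per well. She should stain all three lineages on days 1 and 3, scoring direct ES–TS contact and whether XEN surrounds both compartments or ES alone. Partial coverage of ES on day 1 is normal. The right dose preserves contact and covers both compartments by day 3. Even then, only about one wild-type structure in seven is likely to be correct.

The threshold is poorly defined and laboratories report mixed results, so check the effect in each set of lines.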